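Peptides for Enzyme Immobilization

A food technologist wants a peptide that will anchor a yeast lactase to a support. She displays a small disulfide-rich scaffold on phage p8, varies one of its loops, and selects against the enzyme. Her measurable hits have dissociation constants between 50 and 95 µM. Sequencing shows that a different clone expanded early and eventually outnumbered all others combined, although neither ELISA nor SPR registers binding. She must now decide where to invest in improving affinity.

Selection and binding assays have different detection limits. Many peptide copies acting together over repeated rounds can enrich an interaction that neither assay sees. Because initial affinity need not predict final affinity, she should mature the dominant clone provisionally, beside her best measured hit.

Two tests probe that choice. Inhibition of titrated phage by a confirmed peptide suggests a common site, although no inhibition leaves other sites open. Mutational selection then locates important residues. Each non-cysteine position receives NNK individually, and the pool is panned twice. A residue moving from frequency F0 to F1 scores (F1−F0)/(1−F0) if it rises and (F1−F0)/F0 if it falls. Unchanged recovery and preferences without lactase disqualify the clone, an important check because the approach's success rate is unknown.

She next seeks new contacts by fully randomizing each previously constant loop separately, preserving the selected loop. This stage belongs on p8, as monovalent display could lose the lineage. Of about ten improved clones, those exceeding twice ELISA background on p3 undergo further diversification there. SPR of folded synthetic descendants establishes the outcome.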